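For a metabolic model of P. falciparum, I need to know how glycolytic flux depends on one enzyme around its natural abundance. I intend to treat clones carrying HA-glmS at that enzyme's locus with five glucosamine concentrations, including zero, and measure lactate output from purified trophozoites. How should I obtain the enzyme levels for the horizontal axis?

Your axis needs an anchor at natural abundance, yet every sample comes from a manipulated gene. Making a gene adjustable can also change where the adjustment starts, so zero treatment is no guarantee of normal output.

If your clones overproduce the enzyme, much of the titration could lie above the natural range. A flat curve there would lead the model to underestimate the enzyme's control over flux.

HA-glmS insertion can shift expression unaided, even more than doubling it. The reason is unknown and your locus can't be predicted, so anchor the axis to the unedited parent. Run it beside the clones at every glucosamine concentration, in at least three stage-matched biological replicates. Measure lactate throughout, and quantify the enzyme by targeted mass spectrometry of peptides common to both forms. Set the untreated parent to one, and check that your points extend clearly below that value before fitting the model.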